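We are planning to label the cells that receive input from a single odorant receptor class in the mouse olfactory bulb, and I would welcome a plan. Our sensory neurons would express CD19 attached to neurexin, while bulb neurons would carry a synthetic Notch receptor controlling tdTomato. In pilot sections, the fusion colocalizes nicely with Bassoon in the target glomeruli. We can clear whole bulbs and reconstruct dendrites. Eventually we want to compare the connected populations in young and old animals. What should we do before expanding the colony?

Choose your targeting domain by whether it spares known non-partners, and include synaptobrevin and syndecan fusions before committing to neurexin. In flies, neurexin fusions look properly presynaptic yet label projection neurons of unrelated glomeruli, probably because residual ligand acts at nonsynaptic contacts. Bassoon overlap cannot exclude that.

1. Build the alternatives. Put the CD19 extracellular domain after synaptobrevin's transmembrane segment, or at syndecan's amino terminus. Use a receptor bearing neuroligin's intracellular domain for postsynaptic targeting.
2. Make mistakes visible. Express each ligand in your one sensory class. Restrict the receptor to mitral and tufted cells across many glomeruli, so interneurons do not hide their dendrites, and make the reporter membrane-bound.
3. Apply the deciding test. Follow each labeled cell's primary dendrite, and count cells whose single tuft lies outside the donor glomeruli. Reject any ligand giving more of these than animals without the ligand driver. Score cells with tufts in several glomeruli separately. Check that donor axons actually pass other cells' dendrites, since a clean result means little otherwise.
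4. Assess sensitivity. Compare correctly labeled cells with anatomical estimates, and stain for tagged receptor before interpreting gaps. Even a selective ligand can miss a whole group of partners.
5. Try a higher ligand dose. It may reveal partners that a lower dose misses, but repeat the wrong-glomerulus count whenever you change it.
6. Compare the ligands that pass. Report the fraction of bulbs showing each partner type. Watch for syndecan collecting in cell bodies, and for labeling of the donors themselves if they express any receptor.

Support for these two fusions comes from overexpressed constructs in a few fly glomeruli, and other laboratories' results are mixed, so your own mouse test must decide. Confirm unexpected connections by paired recording or electron microscopy before building the age comparison on them.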